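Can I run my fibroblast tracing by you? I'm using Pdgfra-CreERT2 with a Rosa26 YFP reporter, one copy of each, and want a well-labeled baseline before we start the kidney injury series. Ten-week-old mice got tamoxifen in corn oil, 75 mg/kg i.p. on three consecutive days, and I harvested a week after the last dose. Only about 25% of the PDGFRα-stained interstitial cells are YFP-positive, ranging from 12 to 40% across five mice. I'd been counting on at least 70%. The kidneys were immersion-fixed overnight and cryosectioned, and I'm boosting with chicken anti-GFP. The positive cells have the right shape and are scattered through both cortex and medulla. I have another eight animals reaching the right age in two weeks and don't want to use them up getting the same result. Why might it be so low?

My best bet is incomplete recombination, since three doses is light and Rosa26-YFP is relatively hard to recombine. Try 100 mg/kg on five consecutive days, using fresh, fully dissolved tamoxifen and monitoring weight. Wait two weeks, which also gives you washout before injury.

You may also be undercounting, because YFP is dim in thin fibroblasts. Recount existing sections by nuclei in confocal stacks, excluding glomeruli. Weaker staining toward the center suggests uneven fixation, so perfuse next time and postfix for 2 to 4 hours.

Pilot just two mice, with one kidney for sections and the other, taken unfixed, for flow. Much higher labeling by flow points to detection. If both stay low, try tamoxifen chow or switch to Ai14, which recombines more readily.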